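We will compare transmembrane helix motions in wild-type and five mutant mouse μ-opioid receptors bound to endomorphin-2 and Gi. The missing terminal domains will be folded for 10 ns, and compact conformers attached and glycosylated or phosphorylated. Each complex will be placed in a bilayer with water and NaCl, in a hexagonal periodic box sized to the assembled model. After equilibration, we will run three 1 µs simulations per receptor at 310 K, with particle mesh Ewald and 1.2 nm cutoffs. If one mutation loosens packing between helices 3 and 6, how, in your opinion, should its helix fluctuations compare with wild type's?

The box is sized around compact terminal conformers, yet these segments are largely disordered, and 10 ns of folding will not keep them compact for a microsecond. Tails of roughly 60 residues can extend several nanometres, so one might occasionally come within the 1.2 nm cutoff of a periodic image.

To change this comparison, such contacts would have to persist, transmit force into the helical bundle and do so differently in the mutant. That is unlikely. A box accommodating the Gi heterotrimer is already much wider than the receptor, and a slack, disordered chain transmits little force when its end brushes another protein. Helix motion is governed mainly by internal packing, the bilayer, the ligand and Gi. All six receptors also share the same termini and construction, and three runs each should expose a chance sticking event as an outlier. Image contacts would matter much more if tail conformations were your readout.

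I would expect the mutant to show larger helix fluctuations than wild type. After alignment on the transmembrane core, this should appear as higher root-mean-square fluctuations in helices 3 and 6, particularly near the mutation and along helix 6, together with a broader distribution of distances between the two helices and less persistent contacts. The increase will probably be modest, roughly tenths of an ångström, because bound Gi braces the cytoplasmic end of helix 6, so judge it against the spread among replicates.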